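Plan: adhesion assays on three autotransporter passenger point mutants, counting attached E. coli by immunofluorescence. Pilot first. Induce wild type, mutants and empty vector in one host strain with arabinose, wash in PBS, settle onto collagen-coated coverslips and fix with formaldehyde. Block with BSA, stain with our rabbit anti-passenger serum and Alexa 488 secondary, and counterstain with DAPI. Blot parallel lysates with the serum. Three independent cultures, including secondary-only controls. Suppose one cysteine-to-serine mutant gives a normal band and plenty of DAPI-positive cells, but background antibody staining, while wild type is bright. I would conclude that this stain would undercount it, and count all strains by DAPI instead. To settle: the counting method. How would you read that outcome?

A normal band alongside dark cells tells me that the mutant protein is made and recognized after denaturation, but is not detected on fixed bacteria. Losing a cysteine could alter folding, impair export or change how the passenger is retained or exposed. A polyclonal serum sees many epitopes, so complete loss of staining makes me wonder about surface display, which a lysate blot cannot establish. However, every one of these explanations has the same consequence for counting: attached cells are present and the antibody misses them.

Could the staining simply have failed? Bright wild type processed alongside argues against inadequate antibody or generally destructive fixation, and the secondary-only and empty-vector controls show whether that brightness is specific. Similar band intensity also makes poor induction an unlikely explanation for a fall all the way to background.

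I then ask whether DAPI has its own strain bias. Each cell carries at least one chromosome of roughly 4.6 million base pairs, providing ample binding sites, and the small dye readily enters fixed bacteria. DNA content might vary roughly two- to fourfold with growth state, but that changes brightness rather than whether a cell is visible. Cells roughly one by two micrometers are resolvable with a high-power objective, and collagen-coated glass has no host nuclei to obscure them. Clumps could complicate counting, but antibody staining would share that difficulty.

DAPI will also count bacteria that stick independently of the passenger. That is useful, because the empty-vector strain measures this background and would itself be invisible to the serum. Plenty of mutant cells in the pilot does not establish normal adhesion, but you are not claiming that it does.

I would read the outcome as you do, and I am confident that antibody-based counting risks seriously undercounting this mutant. The cause need not be resolved to settle the method, so go ahead and count all strains by DAPI.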